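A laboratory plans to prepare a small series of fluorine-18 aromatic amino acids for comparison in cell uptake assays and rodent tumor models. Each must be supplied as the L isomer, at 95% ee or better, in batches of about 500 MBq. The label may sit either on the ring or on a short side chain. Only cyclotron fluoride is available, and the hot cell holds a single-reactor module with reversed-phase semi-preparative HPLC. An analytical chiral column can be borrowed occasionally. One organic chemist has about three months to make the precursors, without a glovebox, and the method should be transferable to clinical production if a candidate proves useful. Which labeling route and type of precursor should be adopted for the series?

I'd put the label on a short side chain by direct displacement of a tosylate, followed by acid deprotection in the same reactor. Use precursors made from L amino acids and protected as N-trityl tert-butyl esters. This is the established clinical route to FET, it needs no glovebox or metal catalyst, and the trityl group strongly suppresses racemization. Keep both protecting groups even if others are easier to make, since their bulk probably shields the alpha proton from base. N-Boc tert-butyl esters can lose enough ee to miss your specification, and N-Boc methyl esters can racemize almost completely.

Build the series as fluoroethyl or fluoropropyl ethers of phenolic amino acids, with FET as the benchmark. Its precursor is commercially available, so labeling can be established while the chemist works. Three or four analogs is a realistic target, allowing for the nonradioactive L standards and a racemate of each. Aim for a few hundred milligrams per precursor, stored dry at minus 20 °C.

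Start with 5 GBq of fluoride, elute with tetrabutylammonium bicarbonate, and dry azeotropically. Heat with 5 to 10 mg of precursor in 1 mL of acetonitrile at 85 to 100 °C for 10 minutes. Deprotect with 1 to 2 M HCl at about 100 °C for 5 to 10 minutes, partly neutralize, and filter out precipitated trityl alcohol before injection. Purify on C18 with roughly 5 to 10% ethanol in aqueous buffer, which makes formulation simple. FET typically gives 20 to 40% in about an hour, leaving ample margin for poorer analogs. Any indoles may need gentler deprotection.

Reversed-phase HPLC won't remove the D isomer, so borrow the chiral column to check the deprotected precursors and then the first few radioactive batches of each compound. Fix the base loading, temperature and time, and recheck after any change. If the ee falls slightly short, reduce the base, but don't count on a milder eluent to fix a large loss. Clinical production will justify a dedicated column.

Choose copper-mediated fluorination of a protected aryl pinacol boronate if a side chain spoils transport or defluorinates in vivo. Those precursors are bench stable and keep the product closer to the natural amino acid, but require more optimization, separation of the protodeboronated byproduct and residual copper testing.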